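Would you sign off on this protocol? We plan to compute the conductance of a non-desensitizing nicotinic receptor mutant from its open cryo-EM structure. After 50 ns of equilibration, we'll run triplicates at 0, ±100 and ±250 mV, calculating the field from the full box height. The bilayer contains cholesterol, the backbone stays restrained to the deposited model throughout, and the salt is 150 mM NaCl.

Many reviewers would fear that 250 mV will deform the protein, but your restraints prevent that. They also make you trust every part of the model, although it was judged open by its pore alone. When the way into a passage is held too small, widening or preserving the passage itself cannot restore the flow.

As in a related cation channel, sodium may enter these receptors mainly sideways, between the subunits of the extracellular domain, and that domain may be overly compact in a cryo-EM structure. You could obtain a convincing outward conductance together with an inward value several times too small, and conclude that the mutant rectifies.

I would therefore relax the receptor first and restrain it afterwards. Simply freeing it for your 50 ns won't do, as the rearrangement can need 500 ns or more. Release the backbone gradually, then run four 1 µs replicates at zero voltage, with only 0.25 kcal/mol/Å² distance restraints on the agonist. Wait for domain RMSDs and fenestration radii to flatten, and choose at least two representative frames whose pores remain hydrated.

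The evidence for this remedy is narrow, and outward conductance may overshoot, so keep the deposited model as a control and report both slopes. Run your voltage series with each chosen frame restrained to its own backbone at 5 kcal/mol/Å².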